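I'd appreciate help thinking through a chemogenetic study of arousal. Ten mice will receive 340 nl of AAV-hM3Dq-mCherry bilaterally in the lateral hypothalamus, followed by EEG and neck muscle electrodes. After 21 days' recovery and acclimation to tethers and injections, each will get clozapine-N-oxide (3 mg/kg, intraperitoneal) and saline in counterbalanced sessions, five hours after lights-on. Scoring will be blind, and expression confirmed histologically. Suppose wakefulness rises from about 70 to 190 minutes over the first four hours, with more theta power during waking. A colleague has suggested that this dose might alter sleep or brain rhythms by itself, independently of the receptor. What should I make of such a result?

Your colleague's concern has a real basis. Designer receptors were developed in yeast and cultured cells, where clozapine-N-oxide could be treated as inert. The method relies on the ligand remaining essentially inactive at native receptors. A mouse only partly meets that condition, because it converts some of the compound to clozapine, which enters the brain and binds histamine, serotonin and muscarinic receptors. Your saline sessions control for handling and injection, but not for this.

The question is whether that could produce your effect. Wakefulness rises from about 29% to 79% of the recording, an extra two hours when mice are strongly inclined to sleep. The small amount of clozapine generated from 3 mg/kg could modestly alter REM sleep, bout structure or the EEG spectrum, but its expected direction is towards sedation or more consolidated non-REM sleep. To overturn your conclusion, it would have to act as a powerful stimulant, which is implausible. Exciting the lateral hypothalamus, with its orexin and other wake-promoting neurons, readily explains both the size and the direction.

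I would be a little more careful with theta. Spectral measures are more sensitive to small drug effects, and waking theta also increases with movement and exploration. The increase fits more active wakefulness, but need not mean that these neurons directly drive the theta rhythm. Comparing epochs with similar neck muscle activity would help separate those readings.

I would take the result as good evidence that activating the transduced lateral hypothalamic neurons promotes sustained wakefulness, probably of an active, theta-rich kind. Giving the same dose to mCherry-only mice is the appropriate confirmation, particularly for any spectral or REM claims, and I would expect their total wake time to stay near saline values. The drug alone is very unlikely to account for your extra 120 minutes.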